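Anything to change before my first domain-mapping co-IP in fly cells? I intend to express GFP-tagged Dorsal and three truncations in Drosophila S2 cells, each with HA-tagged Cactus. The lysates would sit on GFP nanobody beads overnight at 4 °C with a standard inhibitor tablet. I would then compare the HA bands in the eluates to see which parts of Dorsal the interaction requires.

Add 20 µg/mL MG-132 to every lysate, controls included, before the beads go in, and keep the tablet. That is a 1:500 dilution of a 10 mg/mL DMSO stock. Match it in your dilution and binding buffers.

A truncation that degrades overnight can pass for one that binds badly, and an input collected the evening before won't reveal it. An N-terminal deletion of Oct4 appears to be lost like this in Expi293F lysate, where MG-132 appears to protect it. Whether that extends to fly lysates is unknown, but the precaution costs little.

Rather than comparing raw HA bands, divide bound Cactus by input Cactus and subtract the ratio from a Cactus-only control. Compare at similar GFP bait recovery and below saturation.

To see whether your proteins last, split each lysate between MG-132 and DMSO, and blot whole reactions, beads and all, for GFP and HA at the start and end. If they hold up in DMSO, the tablet is enough. If they need MG-132, keep it. If they fade regardless, try shorter binding or other inhibitors first.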